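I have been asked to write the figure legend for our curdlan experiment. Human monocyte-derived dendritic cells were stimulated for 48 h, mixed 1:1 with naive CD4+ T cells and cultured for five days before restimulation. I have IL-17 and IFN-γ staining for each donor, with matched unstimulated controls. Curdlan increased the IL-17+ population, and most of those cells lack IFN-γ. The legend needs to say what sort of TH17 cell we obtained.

Can I take this staining at face value? I would hesitate if T cells had gone in a few hours after curdlan. Dectin-1 takes many hours to bring about TGF-β activation, so an early start inflates IFN-γ co-production and calls for longer priming and an active TGF-β1 rescue. These dendritic cells had 48 h, so that concern does not apply.

I will report total IL-17+ frequency and the share also expressing IFN-γ, as usual. The legend will read, "Dendritic cells primed with curdlan for 48 h induced mainly IFN-γ-negative TH17 cells."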